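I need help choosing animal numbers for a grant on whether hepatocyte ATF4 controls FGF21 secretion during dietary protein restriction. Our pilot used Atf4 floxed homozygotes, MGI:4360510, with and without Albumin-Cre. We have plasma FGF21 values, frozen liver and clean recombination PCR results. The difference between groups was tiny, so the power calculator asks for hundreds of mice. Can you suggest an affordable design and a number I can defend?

Please do not budget from that difference yet. Required numbers scale with variance divided by the squared effect, and your allele may force the effect to zero. Its loxP cassette breaks the first splice donor, and it has been reported to be null even without Cre. No sample size can reveal ATF4's role if both groups lack it. That finding concerns one colony and was not tested at the protein level in liver, so fund a check first.

Sequence the insertion junctions from your frozen tissue. Next, cross Cre-free heterozygotes and compare homozygous offspring with wild-type siblings. Blot liver after protein restriction, along with thapsigargin-treated hepatocytes for strong induction. Confirm the drug response by PERK phosphorylation and require a clear wild-type ATF4 band. Express the background-subtracted, loading-normalized homozygote signal as a fraction of the wild-type signal.

If that fraction is near zero, repeat the pilot with liver-targeted knockdown or a validated allele. If it is intermediate, redesign with wild types throughout. Use your current pilot only if expression and phenotypes are normal and Cre removes the protein.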